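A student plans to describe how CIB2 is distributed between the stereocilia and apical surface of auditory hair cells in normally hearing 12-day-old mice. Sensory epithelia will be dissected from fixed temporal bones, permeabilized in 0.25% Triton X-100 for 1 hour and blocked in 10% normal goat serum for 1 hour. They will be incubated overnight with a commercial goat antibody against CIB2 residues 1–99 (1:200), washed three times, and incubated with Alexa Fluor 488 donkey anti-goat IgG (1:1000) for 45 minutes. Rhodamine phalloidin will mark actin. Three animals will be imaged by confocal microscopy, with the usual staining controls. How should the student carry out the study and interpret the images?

Let's start with why we normally block with goat serum. That recipe was built around rabbit or mouse primaries detected with goat secondaries, and it relies on the secondary ignoring the IgG in the block. Here our primary is goat, so our anti-goat secondary cannot distinguish it from the goat IgG we have just soaked into the tissue.

Could we wash enough away? Ten percent serum contains roughly 1–2 mg/ml IgG, against perhaps a few micrograms per millilitre of primary. Retaining even a small fraction could rival the specific signal, and blocking proteins are meant to stay on sticky surfaces. We should expect diffuse green background, including on the bundles and apical surfaces we want to compare. Our no-primary control would reveal this, but subtracting it would not reliably recover a faint CIB2 signal.

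We should also ask whether the primary binds something else. Stereocilia can attract antibodies nonspecifically, and residues 1–99 share sequence with related CIB proteins. Nothing here shows that this antibody misbehaves, but modest off-target binding could matter for a scarce protein, and omitting the primary cannot test that. Cib2-null tissue is the best check, with an independent antibody as a fallback.

So we should change the block before staining, using 5–10% normal donkey serum and keeping goat serum out of every buffer. We then confirm that the no-primary control is dark and collect unsaturated, sequential-channel stacks at matched cochlear positions, using phalloidin to separate bundles from the cuticular plate. We score inner and outer hair cells separately. We would expect CIB2 in stereocilia, probably enriched near the shorter-row tips, with some apical signal, and can assign it to CIB2 if it disappears in null tissue. Any samples already blocked in goat serum should be replaced, because their fluorescence cannot be read as CIB2 distribution.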